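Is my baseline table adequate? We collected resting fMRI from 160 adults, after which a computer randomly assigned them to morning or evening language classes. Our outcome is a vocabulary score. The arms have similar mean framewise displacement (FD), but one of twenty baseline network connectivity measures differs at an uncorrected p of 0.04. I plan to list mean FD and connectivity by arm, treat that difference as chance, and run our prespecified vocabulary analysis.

Yes, go ahead. Similar mean FD can mislead when you compare existing groups, such as patients and controls, whose movement may differ systematically in spikiness or timing. That calls for adjustment using several components of the motion trace. Your arms were drawn at random after scanning, so assignment could neither reflect nor alter how anyone moved. Any baseline imbalance, in motion or connectivity, is chance, and about one nominal hit in twenty is expected. Report the usual descriptive statistics and analyse vocabulary as planned.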